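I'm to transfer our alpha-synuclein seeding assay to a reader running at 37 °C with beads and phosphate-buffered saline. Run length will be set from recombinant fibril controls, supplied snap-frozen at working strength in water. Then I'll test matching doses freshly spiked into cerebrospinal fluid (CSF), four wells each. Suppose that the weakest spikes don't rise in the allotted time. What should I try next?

My deadline would be borrowed from material with a different past and a different solvent. If either makes the benchmark unusually quick, sound samples get stopped early and scored as failures.

At 50 °C, fibrils frozen after dilution in water can rise markedly earlier after one cycle, and earlier again after five, perhaps because they fragment. Weak doses move most, while seeds in CSF show no apparent change. I can only suspect the same on this reader, but it would leave my window too short for precisely those spikes, and I might reject a working assay.

Before changing any chemistry, I'll extend the run and remake the water controls from single-use concentrate. I'll compare full series frozen zero, one and five times in both diluents, in three independent runs with unseeded wells. If freezing is responsible, fresh water controls should rise later than frozen ones.

CSF may add its own delay, since it can strongly inhibit under conditions like these despite accelerating seeding elsewhere. I'll put one dose into several donors' seed-negative CSF beside buffer, set the duration from the slowest weak spikes, and calibrate in negative CSF, accepting that quantities across donors will be approximate.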